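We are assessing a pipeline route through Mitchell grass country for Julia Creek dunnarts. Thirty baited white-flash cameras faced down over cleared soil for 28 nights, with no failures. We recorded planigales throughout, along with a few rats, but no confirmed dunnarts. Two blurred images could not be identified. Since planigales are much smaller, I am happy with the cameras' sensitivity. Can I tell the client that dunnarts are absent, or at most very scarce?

Neither claim is supported yet. Planigales show that your cameras work, but not that dunnarts approach them. Expect this setup to detect resident dunnarts roughly a tenth as often per night as box traps. They may avoid the flash or bare ground, though that is untested.

1. Obtain dunnart detection rates for your setup at occupied sites. This matters most, because the evidence is narrow, other labs' results are mixed, and it does not cover infrared or drift-fence cameras. Check it by alternating cameras and box traps on occupied grids, removing camera bait during trapping.

2. For each method, calculate p as independent detections divided by working trap-nights. Separate camera events by at least ten minutes.

3. Calculate the chance of any detection in n trap-nights as P = 1 − (1 − p)^n. As rough planning values, use 0.0005 for cameras and 0.005 for box traps. Your 840 camera-nights then give about 34%, so you would miss a resident population two times in three. The effort for probability C is ln(1 − C)/ln(1 − p), or about 900 box-trap-nights for 99%.

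4. Repeat with the 95% Poisson limits on the count behind p, and again with ambiguous images included. Have your two blurred pictures reviewed too. Recaptures, patchiness and sparse populations all make P optimistic, so spread effort across sites and sessions. Even hundreds of box-trap-nights can fail on occupied ground.

5. Check whether rats are filling traps or triggering cameras. Anecdotal evidence suggests that cameras can do better during a rat plague. Otherwise, set 100 Elliott box traps 50 m apart, baited with peanut butter and bacon, for seven nights in the cool, dry season. That provides 700 trap-nights, so plan more than one session.

6. Report P with this and every later non-detection. For now, tell the client that the survey is inconclusive and that the route needs box trapping.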